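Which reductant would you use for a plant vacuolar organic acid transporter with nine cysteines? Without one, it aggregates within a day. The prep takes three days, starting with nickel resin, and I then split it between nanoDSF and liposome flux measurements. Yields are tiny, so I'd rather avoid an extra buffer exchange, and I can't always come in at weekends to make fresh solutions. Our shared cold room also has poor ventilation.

I'd use 0.5 mM TCEP throughout. It's odourless, lasts through a three-day prep, is compatible with nickel resin and doesn't interfere optically with nanoDSF, so you shouldn't need an extra exchange. Avoid going higher in the assays: TCEP is a tricarboxylate, so millimolar amounts might bind your transporter, blocking flux and raising its melting temperature.

1. Buy a neutral 0.5 M stock, or neutralise the very acidic hydrochloride, and freeze aliquots at −20°C.
2. Add it to all buffers at the start, using 1 mM for lysis. Friday's HEPES or Tris buffers will be fine on Monday, but it's less stable in phosphate.
3. Keep the concentration identical across nanoDSF samples and on both sides of the liposomes. Your protein's tolerance is unknown, so compare flux once with fresh DTT replacing TCEP at matched pH. If your flux readout is fluorescent, test protein-free liposomes first, since TCEP affects some dyes.
4. On the first prep, compare day-one and day-three samples on a non-reducing gel, adding 20 mM N-ethylmaleimide before SDS and leaving them unboiled. If disulfide-linked oligomers persist, try DTT rather than more TCEP. Aggregation without them calls for attention to detergent or lipid.

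If TCEP upsets your assay, the fallback is 1 to 2 mM DTT added after the nickel step, though it needs replenishing every day or two. I'd skip mercaptoethanol in that cold room.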